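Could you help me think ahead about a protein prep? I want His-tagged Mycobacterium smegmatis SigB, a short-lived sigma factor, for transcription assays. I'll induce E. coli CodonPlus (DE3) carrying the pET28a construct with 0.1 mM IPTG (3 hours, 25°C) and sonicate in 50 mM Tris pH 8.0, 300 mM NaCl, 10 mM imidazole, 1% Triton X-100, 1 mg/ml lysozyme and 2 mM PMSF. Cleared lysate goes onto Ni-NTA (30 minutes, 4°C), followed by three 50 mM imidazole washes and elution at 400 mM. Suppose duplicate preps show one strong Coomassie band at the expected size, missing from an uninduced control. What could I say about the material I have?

My first thought is whether a short-lived protein might be cut by host proteases, leaving tagged fragments that also bind nickel. But rapid turnover in M. smegmatis depends on that cell's machinery and need not carry over to overexpression in E. coli. BL21-derived CodonPlus lacks Lon and OmpT, and the brief, cool induction, PMSF and cold binding all limit cleavage. Substantial degradation should also give smaller bands or a smear, which I don't see in the result described. Losing a few terminal residues could escape the gel, but nothing points to that.

I also wonder about E. coli core RNA polymerase, which can bind sigma factors. Overexpressed SigB should greatly outnumber it, and substantial contamination would show as large subunits near 150 kDa. Traces wouldn't change my description of the prep, though a SigB-only transcription reaction would reveal any background activity.

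I would say you have reproducibly purified soluble, predominantly full-length His-tagged SigB, with identity well supported by its size, induction dependence and nickel binding. It is suitable to take forward after exchange into storage buffer to remove the imidazole. The gel doesn't measure the active fraction, which will need promoter-dependent transcription with core polymerase, compared with core alone.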